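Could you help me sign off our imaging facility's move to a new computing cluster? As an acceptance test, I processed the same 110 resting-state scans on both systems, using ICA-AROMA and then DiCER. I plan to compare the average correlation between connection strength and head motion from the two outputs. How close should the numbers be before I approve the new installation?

Comparing those two numbers could make you reject a sound installation. ICA starts randomly and DiCER amplifies the resulting differences, so even with 110 scans, your average can move by around 0.1 on the same machine.

On each system, rerun everything from the ICA onward about ten times, using ten recorded seeds and unchanged settings. Make sure cached decompositions are not reused. Score each repetition separately and report each system's mean and range. Investigate a shift that is large relative to the means' standard errors, each being s/√K for K runs with standard deviation s.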